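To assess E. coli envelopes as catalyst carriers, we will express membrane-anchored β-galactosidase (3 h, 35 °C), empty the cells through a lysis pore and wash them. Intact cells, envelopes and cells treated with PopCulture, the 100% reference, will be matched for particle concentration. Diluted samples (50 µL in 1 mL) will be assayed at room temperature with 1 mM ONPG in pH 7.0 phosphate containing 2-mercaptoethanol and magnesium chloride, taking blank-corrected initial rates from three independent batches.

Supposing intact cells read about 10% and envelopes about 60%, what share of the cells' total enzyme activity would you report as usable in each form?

ONPG hydrolysis measures the enzyme that the substrate can reach. In intact cells, slow entry across the inner membrane limits the rate. A lysis pore lets substrate in while the anchor retains the enzyme, and detergent removes the barrier altogether, revealing the total activity.

Both percentages depend on that reference, so they would shift if PopCulture itself appreciably inhibited or stimulated the enzyme. That is unlikely here. It is a mild, non-denaturing reagent intended for recovering active proteins, β-galactosidase is routinely assayed in detergent lysates, and the sample is diluted a further twentyfold into buffer containing magnesium and reductant. Any remaining effect should be small beside a sixfold difference, and it would cancel from the ratio of envelopes to intact cells.

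With particle concentrations matched and initial rates blank-corrected, I would report about 10% of total activity as usable in intact cells and about 60% in envelopes under these assay conditions, giving the spread across the three batches. The envelopes deliver roughly six times as much activity per particle.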